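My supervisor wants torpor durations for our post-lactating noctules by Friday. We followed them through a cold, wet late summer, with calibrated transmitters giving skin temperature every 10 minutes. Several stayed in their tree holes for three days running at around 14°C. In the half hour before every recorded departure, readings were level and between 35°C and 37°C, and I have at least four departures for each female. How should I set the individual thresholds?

The first thing most people would try is each female's temperature just before emergence, less a small margin. You can go ahead with that.

It goes wrong when bats leave without their skin ever registering warm, a real risk for post-lactating females in cold weather. The threshold then ends up so low that torpid hours pass as normal. Your females, however, were level at 35–37°C before every departure, so each has supplied several good references. The days at 14°C could spoil a modal baseline, but they do not affect those plateaus.

Average each female's readings from those half hours and take off 3°C, so that 36°C gives a threshold of 33°C. Count torpor whenever two or more readings in a row are lower. Total it from final return to next departure, using midnight to midnight when she stays home, and discard days with over an hour missing.

In your report, mention that skin is an imperfect guide to core temperature, and show whether a slightly different margin alters the answer.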